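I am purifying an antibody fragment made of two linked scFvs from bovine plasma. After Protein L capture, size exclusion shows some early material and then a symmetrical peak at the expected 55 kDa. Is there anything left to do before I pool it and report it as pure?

Most people would simply pool that peak, trusting Protein L to ignore bovine immunoglobulins. However, its eluates can contain IgG, albumin–product complexes and a roughly 50 kDa kappa species that coelutes with monomer. Before sizing, pass the neutralized eluate over Protein G and keep the flow-through: IgG binds, while your Fc-free fragment passes. Check IgG removal and product recovery by ELISA. Then choose fractions using albumin blots and silver-stained nonreducing gels, avoiding the dimer shoulder and any 50 kDa band that drops to 25 kDa on reduction.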